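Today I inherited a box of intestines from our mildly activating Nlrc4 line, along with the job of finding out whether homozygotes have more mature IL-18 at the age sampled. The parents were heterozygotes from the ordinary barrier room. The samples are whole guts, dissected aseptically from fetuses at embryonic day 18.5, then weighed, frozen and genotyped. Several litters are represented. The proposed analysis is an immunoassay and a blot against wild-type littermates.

Could anything swamp a small difference? In colonized mice, commensals raise intestinal IL-18 in both genotypes, and I would want germ-free groups beside the barrier groups before trusting a negative result. These guts, however, were taken before birth, so they have no resident microbiota driving that background. Rederivation is unnecessary for this question.

I will run the littermate comparison as proposed, assaying everything together, normalizing to tissue weight and accounting for litter. I will judge maturation by the cleaved 18 kDa band and confine my conclusion to late fetal intestine.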